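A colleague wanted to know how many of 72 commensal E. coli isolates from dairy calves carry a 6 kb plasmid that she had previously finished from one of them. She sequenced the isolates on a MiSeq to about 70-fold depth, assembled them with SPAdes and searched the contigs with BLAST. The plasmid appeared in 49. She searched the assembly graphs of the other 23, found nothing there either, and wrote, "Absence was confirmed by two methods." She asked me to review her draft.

Contigs and the final graph both emerge from one process, in which SPAdes builds a graph from the reads and then simplifies it. An entire plasmid can drop out along the way, even when the reads suffice to rebuild it. Her two methods therefore amount to one, and neither 70-fold depth nor the 49 recoveries vouches for the rest.

I asked her to return to the reads of all 23 negatives. She should map each trimmed set to the plasmid plus that isolate's assembly, so that shared sequence shows up as ambiguous. Breadth is covered plasmid bases divided by plasmid length, and relative depth is median plasmid depth divided by median chromosomal depth. Confirmed carriers and negative controls should set the cutoffs.

Almost full breadth at a carrier's depth means presence, whereas hits to mobile elements alone do not. She should reassemble with plasmidSPAdes, especially for new positives, and settle doubtful isolates by PCR on the sequenced extract. Until then, her draft should say that at least 49 carry the plasmid and that in 23 it was "not detected in the assembly".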